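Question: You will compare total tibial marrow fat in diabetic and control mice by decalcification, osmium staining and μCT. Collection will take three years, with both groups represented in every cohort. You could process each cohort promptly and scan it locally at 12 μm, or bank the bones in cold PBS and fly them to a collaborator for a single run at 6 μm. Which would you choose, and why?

Model answer: The second route buys uniformity and resolution by putting years and a journey between sampling and measurement. It relies on each specimen's outer wall lasting that long. If the wall fails, even an excellent instrument measures only the remainder.

Banked, flown tibiae can rupture through the proximal cortex and lose marrow. The evidence is limited, and cannot separate storage from flight or prove either responsible. The resulting shortfall in proximal and total fat could nevertheless make a substantial effect of diabetes non-significant, and there is no established correction factor.

Prompt local scanning is the sensible precaution, particularly as each batch contains both groups. Bones can be shipped afterwards. If any must be banked and flown first, do not pass them on the strength of distal staining, which survives proximal rupture unchanged. Record their handling, and score the cortex in cross-sections, blind to group and before segmentation. Set ruptured against intact bones of the same sex and condition, one region at a time, and restrict the primary proximal and total analyses to those that are intact.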